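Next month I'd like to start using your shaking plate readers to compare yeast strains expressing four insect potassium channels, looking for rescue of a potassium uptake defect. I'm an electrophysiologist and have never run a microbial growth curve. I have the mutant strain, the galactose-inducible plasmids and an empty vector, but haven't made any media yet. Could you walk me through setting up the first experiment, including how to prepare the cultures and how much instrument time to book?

Book five uninterrupted days for a one-plate pilot, since weak rescue is slow, plus a short setup session and two repeat runs. Allow two weeks beforehand for media and transformations, and get KAT1 as a positive control.

Make arginine phosphate medium, or use potassium-free, ammonium-free nitrogen base with arginine, at about pH 6. Ordinary base contains about 7 mM potassium. Add the dropout mix matching your plasmid marker, avoid KOH, and filter-sterilise the sugars.

Select transformants on glucose with 100 mM KCl. Grow three colonies per construct at 30°C in 2% raffinose with 100 mM KCl for one or two nights, since glucose represses the promoter. Dilute to OD600 0.2 and induce with 2% galactose for four to six hours. Wash twice in potassium-free medium to prevent carryover.

Inoculate 200 µL of galactose medium per well at OD600 0.05, with 1, 5, 10, 20 or 100 mM KCl. Six constructs, three colonies and five concentrations fill 90 wells of a clear, flat-bottomed plate. Randomise positions and fill the rest with medium blanks. Use a breathable, optically clear seal, shake at about 25°C and read every 15 minutes.

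Compare blank-subtracted growth rates with vector. Poor growth at 100 mM suggests toxicity, so reduce induction, but if vector also fails, check that the strain grows on galactose. Channels that need depolarisation should be mostly shut in yeast, and may rescue only just below the concentration where vector starts growing. This varies between labs and channels, so check with finer steps around that threshold in your second run. Some may never rescue, so test negatives by voltage clamp.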